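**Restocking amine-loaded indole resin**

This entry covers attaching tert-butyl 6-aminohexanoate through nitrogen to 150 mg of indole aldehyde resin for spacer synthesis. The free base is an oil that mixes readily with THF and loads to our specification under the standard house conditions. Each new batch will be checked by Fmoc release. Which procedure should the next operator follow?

1. Check the building block, because it decides the conditions. Poorly soluble, unprotected ω-amino acids call for acetic acid/methanol, where sieves outperform orthoformate about three to one. This ester dissolves and already loads well, leaving nothing to fix.
2. Shake it with the resin in THF and trimethyl orthoformate as usual, since removing water favours the imine.
3. Apply the normal reduction, vented in a hood, to secure the linkage. Segregate any cyanide waste.
4. Wash, Fmoc-protect, wash again, dry and assay to document the batch. Keep orthoformate for this preparation.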